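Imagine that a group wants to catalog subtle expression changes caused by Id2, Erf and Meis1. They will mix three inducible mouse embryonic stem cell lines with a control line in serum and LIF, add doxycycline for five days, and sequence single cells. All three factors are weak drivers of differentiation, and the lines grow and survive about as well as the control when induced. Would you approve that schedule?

You will remember when five days causes trouble. Potent factors often slow net growth and increase death, so some fade from a pool before we sample it. That is why we harvest those screens after about a day.

Now look at these lines. They keep pace with the control, so none is at a marked disadvantage, and all should be well represented on day 5. The extra time also lets slower changes develop. We would assign cells to lines, report the counts, and compare each line's expression with the control as usual. Approve the five-day harvest.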